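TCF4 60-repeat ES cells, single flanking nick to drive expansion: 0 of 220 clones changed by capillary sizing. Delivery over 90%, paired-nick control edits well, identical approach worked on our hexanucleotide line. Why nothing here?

My best bet is that this repeat needs a double-strand break. A nick can expand the C9orf72 hexanucleotide repeat, but that doesn't reliably carry over to triplets such as TCF4, for reasons that are unclear. Outcomes vary between labs, and 0 of 220 is still compatible with a rate of about 1%, so compare nick and cut in your line.

These are the possibilities, likeliest first:

1. A nick is the wrong stimulus. Use wild-type Cas9 RNP with one guide cutting about 15 bp from the tract. In mouse ES cells, this can expand even 60 repeats in several percent of clones. Expect cut-site indels, so sequence the flanks and keep cut but unexpanded siblings as controls.
2. The nick is on the wrong strand or too far away. CTG and CAG strands form hairpins of different stability, and orientation relative to replication matters. Test both strands on both sides, close to the tract. Paired nicks make a double-strand break, so that control shows the nickase works without showing that your single nick is productive.
3. Sizing is hiding the events. Large expansions can drop out or run beyond the size standard, and mosaic gains look like stutter. If every clone retains a strong 60-repeat peak, uniform large expansions are excluded. Recheck any with weak signal or only the normal allele by repeat-primed PCR, then Southern.
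4. The allele or line resists expansion. Instability rises steeply with length, so a longer allele may help. Sequence the tract for stabilizing interruptions, and check MSH2, MSH3 and TCF4 expression if the background differs from your hexanucleotide line. Rebuild with a pure tract or change the parent if needed.

To separate these quickly, skip cloning and treat pools with a nuclease on either side, each of the four nicks and a no-guide control, running the hexanucleotide line alongside. Compare at about one and three weeks by small-pool PCR, sampling a thousand or so alleles each. A response to only some nicks points to geometry, while a response only to nuclease suggests that nicking is too weak a stimulus.

Clone only from a pool that shifts. If none does, knocking in a tract of 100 to 150 repeats will probably be faster.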